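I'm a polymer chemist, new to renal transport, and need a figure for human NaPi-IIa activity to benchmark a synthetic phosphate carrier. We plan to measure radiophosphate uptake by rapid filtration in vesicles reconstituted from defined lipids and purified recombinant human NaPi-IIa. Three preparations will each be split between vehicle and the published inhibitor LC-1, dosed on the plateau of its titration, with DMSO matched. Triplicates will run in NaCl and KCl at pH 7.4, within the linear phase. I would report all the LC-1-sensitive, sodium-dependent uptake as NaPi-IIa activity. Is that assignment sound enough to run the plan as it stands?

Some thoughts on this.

How could labelled phosphate end up on the filter without NaPi-IIa moving it? It could stick to the filter, bind to lipid or leak into vesicles. Those contributions should be about equal with vehicle and inhibitor, so they subtract out. The KCl arm also accounts for effects of LC-1 that do not need sodium.

Could another transporter carry it in? In kidney membranes or cells, I would worry about NaPi-IIc and the PiT proteins, and the inhibitor's selectivity would matter greatly. Here the vesicles contain defined lipids and purified protein. A trace contaminant would have to transport phosphate, require sodium and respond to LC-1. I find that unlikely.

Might I be counting phosphate bound to the protein itself? Binding should saturate quickly, whereas you are measuring uptake that rises linearly with time. Could LC-1 instead make the vesicles leaky and drain the sodium gradient? That is possible in principle, but a titration that levels off fits saturable inhibition, and nothing here suggests membrane damage. DMSO is matched, so solvent effects cancel.

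Could some real activity go uncounted? Some protein will insert backwards or be inactive, and any transport that escapes inhibition drops out of the difference. Dosing on the plateau makes underdosing unlikely. What remains would make a rate per milligram conservative, as is usual after reconstitution. It would not give the counted uptake a different source.

Is the replication adequate? Splitting each preparation pairs the comparison, and three preparations give a reasonable benchmark with an estimate of its spread.

I am fairly confident the assignment is sound. Run the plan as it stands, and report the LC-1-sensitive, sodium-dependent uptake as NaPi-IIa activity under your assay conditions.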